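When the protein KRas is mixed with a fluorescent nucleotide and an unlabelled competitor, the signal ends in a slow climb, usually credited to the competitor letting go. Yet KRas can produce a climb without competitor, probably because some molecules only slowly become able to bind. Leaving that out should inflate the competitor's fitted binding rate.

Plastic particles often absorb pollutants in a burst, followed by a gradual approach to equilibrium. A single exponential forced through zero accommodates the burst by raising its rate constant, and still looks convincing.

In both cases, a process with no term of its own distorts the term belonging to another.

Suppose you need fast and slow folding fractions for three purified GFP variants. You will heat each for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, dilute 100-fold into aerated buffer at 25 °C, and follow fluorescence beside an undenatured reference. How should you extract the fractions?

Here too, one curve may contain more processes than those you want, and the fit must put them somewhere. Like KRas, purified GFP probably includes an unready minority: immature molecules that refold and then finish their chromophores. Even without deliberate reduction, this phase typically supplies 10–20% of recovery, near 0.02 min⁻¹. Unlike the plastic's burst, it comes late, so omitting it should lower the slow folding rate, and resolving it takes a long recording.

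1. For each variant, also denature an aliquot with 5 mM dithionite. Dilute into aerated, dithionite-free buffer and fit reoxidation with one exponential.
2. Record both samples for about five maturation half-times, roughly three hours for GFP, initially every 25 seconds or faster.
3. Fit ordinary recovery with three free rates, dropping the third if unsupported.
4. If the third matches that variant's reoxidation rate, report it as maturation. Use only the two faster amplitudes for the folding fractions, A1/(A1 + A2) and A2/(A1 + A2).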